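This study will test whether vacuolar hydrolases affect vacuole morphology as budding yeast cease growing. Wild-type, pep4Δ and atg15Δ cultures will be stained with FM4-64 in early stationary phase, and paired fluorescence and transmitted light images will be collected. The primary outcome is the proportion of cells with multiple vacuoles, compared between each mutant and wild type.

Chase duration will be fixed per strain before morphology is scored, because undelivered dye can mimic multiple vacuoles. Wild type will receive about 3 hours, since the log-phase 30 minutes is too short at this stage. The mutants often remain incompletely labelled at 3 hours and will be piloted at 3, 4 and 5 hours, taking the earliest time with rims verified by transmitted light. Imaging ages will match, with wild type also run at the longest chase. Longer chases are unvalidated, so incompletely labelled cells will be tallied and scored by transmitted light.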